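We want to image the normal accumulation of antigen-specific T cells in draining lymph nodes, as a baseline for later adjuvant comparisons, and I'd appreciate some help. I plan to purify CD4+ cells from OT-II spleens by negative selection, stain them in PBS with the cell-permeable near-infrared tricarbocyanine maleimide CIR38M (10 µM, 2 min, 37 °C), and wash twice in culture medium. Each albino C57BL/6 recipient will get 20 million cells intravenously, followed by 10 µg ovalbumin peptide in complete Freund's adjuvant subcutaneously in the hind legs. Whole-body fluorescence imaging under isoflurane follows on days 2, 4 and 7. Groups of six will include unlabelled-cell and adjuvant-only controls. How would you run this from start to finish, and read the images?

CIR38M enters cells and bonds covalently to protein thiols, so it stays with them and is shared between daughters at division. Its near-infrared emission passes through enough tissue to reveal superficial nodes. Could modifying proteins disturb the response? That would require heavy loading, and a two-minute pulse at 10 µM followed by washing is mild, comparable to routine covalent labelling with CFSE or thiol-reactive trackers, after which T cells home and divide well. I would go ahead as planned.

Purify the cells, check CD4 and Vα2/Vβ5 staining, and use sex-matched recipients. Stain in protein-free PBS at a consistent cell density, stop promptly with serum-containing medium, and wash twice. Handle the unlabelled cells identically with vehicle. Count viable cells, confirm labelling on an aliquot, and inject 20 million in 100–200 µL PBS through the tail vein. Immunise at a fixed interval afterwards, giving the adjuvant-only group labelled cells too.

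Put the mice on alfalfa-free chow one to two weeks beforehand, remove hair over the popliteal and inguinal nodes, and take a pre-transfer image. On days 2, 4 and 7, keep posture, filters and exposure constant, and avoid saturation. Draw equal-sized regions over the nodes, clear of the injection sites, and subtract the corresponding signal in unlabelled-cell recipients. Average the two sides of each mouse, then compare peptide and adjuvant-only groups with a repeated-measures analysis. On day 7, image the excised nodes to confirm the signal's origin.

Expect peptide-draining nodes to become brighter than adjuvant-only nodes, probably clearly by day 4, with a plateau or decline as cells leave and labelled proteins turn over. Spleen and liver signal is also to be expected. Because division makes no new dye, read the excess over adjuvant alone as antigen-driven accumulation of the transferred population, rather than fold expansion. That time course is your baseline for comparing adjuvants.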